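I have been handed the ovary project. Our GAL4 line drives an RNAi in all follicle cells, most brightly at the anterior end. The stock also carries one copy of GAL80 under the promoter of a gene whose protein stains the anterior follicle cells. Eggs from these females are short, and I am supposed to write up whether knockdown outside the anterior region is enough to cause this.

I cannot simply cross off the stained cells. GAL80 works by binding GAL4, so its amount matters, and my driver is strongest exactly where I need it silenced. Even clock neurons containing CRY can escape Cry-GAL80. I have no evidence yet for this ovary pairing. I will add UAS-GFP, image these females beside sisters lacking GAL80, and identify anterior cells by antibody. If those cells stay green, I will try two GAL80 copies and image again. Until then, the short eggs could still reflect anterior knockdown.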